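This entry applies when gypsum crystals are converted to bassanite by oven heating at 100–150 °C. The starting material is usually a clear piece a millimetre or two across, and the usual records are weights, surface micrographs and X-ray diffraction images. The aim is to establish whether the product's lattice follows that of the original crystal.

1. **Grind a portion to micrometre size before heating, using a 35 µm sieve.** Millimetre pieces give essentially random bassanite despite intact outlines and aligned needles. The likely cause is dissolution and reprecipitation in internal water, which ventilation cannot remove. Grinding afterwards cannot restore orientation.
2. **Heat powder and intact pieces uncovered at 130 °C for one hour.** Matching treatments isolates the effect of size.
3. **Divide percentage mass loss by 15.7, then store under dry nitrogen.** This estimates conversion and protects the product.
4. **Deposit the powder from absolute ethanol onto carbon-coated grids and record electron diffraction quickly.** Consistent single-crystal spots across porous, originally single grains support inheritance. Long exposures can create anhydrite or CaO, so index everything.
5. **Calculate pole figures for the pieces from a full rotation in 5° steps.** Surface pictures exaggerate bulk alignment.
6. **Inspect another piece in transmitted light after 30 minutes at 100 °C.** Cavities and disordered fibres point to trapped water.
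7. **Measure a thickness series with one technique before generalizing.** Evidence is limited, and the crossover size is unknown.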